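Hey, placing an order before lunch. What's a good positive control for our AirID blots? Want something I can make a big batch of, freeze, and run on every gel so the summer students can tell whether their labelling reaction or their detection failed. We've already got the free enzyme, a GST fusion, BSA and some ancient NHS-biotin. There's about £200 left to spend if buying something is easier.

Buy biotinylated BSA for detection and, budget permitting, an unbiotinylated AviTag protein for labelling (otherwise express one). Free AirID needs that substrate because it labels itself little if at all, even when active. Pick one that runs clear of AirID's 35 to 40 kDa. Your GST fusion might label, but test it first.

Skip the old NHS-biotin, as it has probably hydrolysed. Freeze single-use BSA aliquots in sample buffer and titrate once, starting around 10 ng per lane.

Alongside each experiment, have students try 1 µM free enzyme, 5 µM substrate, 50 µM biotin, 1 mM ATP and 5 mM magnesium chloride for 3 hours at 37 °C. Freeze unreacted enzyme and substrate separately, and include a no-enzyme lane because the substrate may already carry biotin.

No BSA band means transfer or detection failed. A BSA band without an enzyme-dependent increase in substrate signal means labelling failed. Add ATP to the order if yours is old.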